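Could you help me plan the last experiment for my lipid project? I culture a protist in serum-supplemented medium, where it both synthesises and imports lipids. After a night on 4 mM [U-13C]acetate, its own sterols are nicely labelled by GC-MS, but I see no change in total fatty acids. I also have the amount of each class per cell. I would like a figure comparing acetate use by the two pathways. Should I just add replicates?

Measure incorporation with [1-14C]acetate before you add replicates. A large fatty acid pool, partly filled from serum, can dilute substantial 13C incorporation until it resembles natural background. Radiocarbon has practically no such background.

To confirm the need, divide an independent estimate of incorporated tracer carbon by each pool's carbon. If that lands near your control scatter, your present assay cannot settle the question.

Give about 10^8 cells 10 µCi in 5 ml of medium with 4 mM acetate for 16 hours, keeping glucose, threonine and leucine fixed. Extract, heat in methanol and sulfuric acid (40:1) for an hour at 80°C, and resolve methyl esters from sterols by thin-layer chromatography. Divide the dpm in each band by the medium's dpm per nmol of total acetate, and normalise to hours and cells.

Plot those values as retained acetate, with individual 13C sterol enrichments alongside. Describe the fatty acid 13C as below detection, and check its upper bound against your counts, since dilution may be only part of the story.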